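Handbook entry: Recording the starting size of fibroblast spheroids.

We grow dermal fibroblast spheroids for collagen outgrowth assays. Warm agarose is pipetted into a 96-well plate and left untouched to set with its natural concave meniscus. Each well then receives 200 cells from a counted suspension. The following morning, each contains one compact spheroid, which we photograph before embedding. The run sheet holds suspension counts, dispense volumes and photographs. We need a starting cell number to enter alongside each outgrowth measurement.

Use the number of cells delivered as the starting number. That figure becomes an overestimate when a solid mold has been pulled from the gel and has left torn walls, which can hold cells away from the aggregate for days. Here the agarose sets with a free surface, and nothing is withdrawn from it. There is no demolding damage, so the ordinary calculation applies.

1. Dissociate the fibroblasts to single cells and check the suspension under the microscope. Clumps make counts unreliable and give some wells more cells than others.
2. Count viable cells and dilute to 2,000 per mL. At this concentration, a 100 µL dispense contains an average of 200 cells.
3. Keep the suspension gently stirred while plating. Cells sink in a standing reservoir, which makes delivery drift between the first and last columns.
4. Count the cells in about ten test dispenses, and record their mean and standard deviation. With so few cells per well, dilution error and chance variation in delivery are the main uncertainties, so this step deserves the most care.
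5. Add 100 µL to each well, keeping the tip clear of the agarose. This preserves the smooth slope down which the cells gather.
6. Incubate the plate level and undisturbed overnight, then take the usual photographs. Exclude any well with a dispensing failure or more than one aggregate, because it will not give a comparable spheroid.
7. Enter the mean delivered count as the starting number, together with its standard deviation, the number of dispenses counted and the seeding time. State that it comes from delivery counts so that readers know how it was obtained.

Proceed to embedding on the normal schedule. These plates call for no deduction for wall losses and no change in how the wells are prepared.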